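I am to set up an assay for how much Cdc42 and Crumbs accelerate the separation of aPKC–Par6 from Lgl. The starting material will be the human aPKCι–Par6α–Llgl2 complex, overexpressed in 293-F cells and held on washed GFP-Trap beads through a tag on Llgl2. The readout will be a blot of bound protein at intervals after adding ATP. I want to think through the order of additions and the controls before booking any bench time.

It is tempting to assume that the complex will wait for its regulators. It won't. Given only ATP, it sheds around four fifths of its aPKC–Par6 in a few minutes, and cooling to 16 °C doesn't prevent that. There would be hardly any acceleration left for me to see. The addition that matters most is therefore Mg-ADP, and it goes in first.

1. I will work at 16 °C, with 10 mM MgCl2 in the buffer, and split a single batch of beads in two so that the halves are comparable.
2. One half gets a preincubation with 10 µM ADP, and the other gets a mock preincubation.
3. Each half then gets 100 µM ATP, either alone or with 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM Crb3 C-terminal peptide. This is a working recipe, with no claim to being optimal. It must be real ATP, as the complex stays together in AMP-PNP.
4. I will blot the bound aPKC and Par6 at 2.5 and 15 minutes.

The loaded half should keep most of its aPKC–Par6 in ATP alone and lose it all by about 15 minutes when the regulators are included. Regulators without ATP free only a little from loaded complex.

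My best guess at the cause is that isolated kinase mostly has a vacant nucleotide site, letting ATP bypass slow ADP release. But competition from free ADP, with the regulators weakening the Par6–Lgl contact, would fit too. I will therefore write "complex dissociation" on my plots and make no claim to have measured exchange.

The pilot settles what I do next. Should the mock half prove stable in ATP and responsive to regulators, I drop the preload. Should release remain fast despite ADP, I vary its concentration or the loading time. If ADP holds release back and the regulators bring it on again, every kinetic run gets preloaded.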